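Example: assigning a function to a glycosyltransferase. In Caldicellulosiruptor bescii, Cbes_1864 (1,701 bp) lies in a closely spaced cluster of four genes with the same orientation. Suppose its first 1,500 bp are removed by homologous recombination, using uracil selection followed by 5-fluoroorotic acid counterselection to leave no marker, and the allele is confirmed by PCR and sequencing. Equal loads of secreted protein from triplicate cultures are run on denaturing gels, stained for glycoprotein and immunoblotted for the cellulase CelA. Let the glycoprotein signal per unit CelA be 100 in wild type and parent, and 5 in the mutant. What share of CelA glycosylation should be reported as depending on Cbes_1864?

We have a fall from 100 to 5, and the parent matches wild type, so the strain background contributes nothing evident. Could the deletion instead be silencing a neighbour in this probable operon?

We remove 1,500 of 1,701 bp and insert no marker, so we add no terminator or competing promoter. The upstream promoter stays, and the remaining 201 bp comfortably cover a following gene's ribosome-binding site, which lies within roughly 20 bp of its start. Lost translational coupling or an internal promoter could still matter. To explain our result, though, a neighbour would have to be needed for glycosylation and be almost shut off, since a modest dip would hardly cause a twentyfold loss. That is much less likely than the deleted glycosyltransferase being responsible.

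Could we simply have less CelA, or a saturated signal? Normalising to CelA handles reduced secretion, and even a twofold quantification error would move the residual only to 2.5 or 10, leaving a loss of at least 90%.

We should report that about 95% of detectable CelA glycosylation depends on Cbes_1864, from (100 − 5)/100. The remaining 5% may be staining background. Complementation would be the usual confirmation, and we would expect it to restore the signal.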